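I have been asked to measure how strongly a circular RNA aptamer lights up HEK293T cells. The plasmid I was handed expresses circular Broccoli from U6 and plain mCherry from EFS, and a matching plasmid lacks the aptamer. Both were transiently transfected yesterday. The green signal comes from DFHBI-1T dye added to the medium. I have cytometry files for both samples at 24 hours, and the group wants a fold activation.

EFS in a transient transfection makes me pause. With a tDeg reporter, which stays dark by being destroyed, that promoter can apparently supply protein faster than cells remove it, so the control glows. Here, though, the green signal comes from a dye that fluoresces when RNA binds it. Nothing depends on protein degradation, and EFS only drives my transfection marker. I will keep the plasmids, gate both dye-treated samples on the same mCherry range, and divide mean green fluorescence with Broccoli by the mean without it, stating whether I subtracted autofluorescence.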